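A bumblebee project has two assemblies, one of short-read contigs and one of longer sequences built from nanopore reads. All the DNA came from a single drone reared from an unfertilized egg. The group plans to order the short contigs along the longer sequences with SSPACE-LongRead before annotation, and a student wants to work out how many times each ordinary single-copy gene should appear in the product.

Start with the chromosomes sampled. A diploid contributes two haplotypes per locus, so n diploids contribute up to 2n. A guide that writes these separately, as a pooled megabubbles export can, may pass extra copies into scaffolds built from clean contigs. That situation calls for one checked pseudo-haplotype from one individual.

This drone, however, developed from an unfertilized egg and is haploid. One individual times one haplotype gives one expected copy per locus in both inputs. There are no alternative alleles to import or purge. Scaffold as planned, run routine BUSCO and join checks, and annotate.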